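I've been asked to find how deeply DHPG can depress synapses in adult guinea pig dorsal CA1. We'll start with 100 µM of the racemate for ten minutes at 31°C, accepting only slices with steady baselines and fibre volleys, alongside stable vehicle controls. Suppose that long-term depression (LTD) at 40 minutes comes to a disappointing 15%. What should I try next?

Poor slice health is the obvious suspect, but our acceptance criteria would already have removed deteriorating tissue. What remains is that I'd be looking for a limit with an inherited dose. A standard dose can become standard just by working reliably, and saturating one assay doesn't mean that it saturates another.

If 100 µM is only partway up this curve, I'd be blaming the guinea pig's synapses for a weak stimulus. In adult rat CA1 it produces roughly half the maximum LTD, despite nearly saturating receptor assays, and nobody knows why. The dorsal EC50 there is around 120 µM, and the full effect needs about 1 mM. I can only suspect the same of guinea pigs.

So I'll try 1 mM next, since merely doubling the dose wouldn't locate a plateau. That's 3.7 mg freshly dissolved in 20 mL of saline, with the pH checked. If LTD grows, I'll test whether mGlu1 and mGlu5 antagonists together prevent it. Then I'll fill in the curve in separate slices, calling it a maximum only if 3 mM adds little to 1 mM.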